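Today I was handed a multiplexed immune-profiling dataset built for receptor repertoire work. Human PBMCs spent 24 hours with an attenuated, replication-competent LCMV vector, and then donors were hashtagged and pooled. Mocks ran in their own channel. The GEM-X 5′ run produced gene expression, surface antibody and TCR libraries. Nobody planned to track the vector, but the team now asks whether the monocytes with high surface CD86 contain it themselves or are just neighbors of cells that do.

Nobody added viral primers, and LCMV transcripts are not polyadenylated, so I could easily declare this unanswerable. However, hashing leaves the gene expression chemistry alone, and its ordinary oligo-dT captures LCMV RNA well enough to flag about a third of monocytes at a multiplicity of one.

What I really need is a new reference, with NP, GP, L, Z and transgene coding sequences annotated beside the human genes. I will realign both channels, check for 30,000 or more expression reads per cell, assign donors and remove doublets. Any vector count will mark a cell positive. I will tabulate positive fractions by donor and type, keeping depth-normalized NP among positives as a separate measure.

Mocks should be empty of vector, and signal should be mostly myeloid. Pooled donors share ambient RNA, so I will examine the exposed channel's lymphocytes and empty droplets and lift the cutoff if needed.

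Then I can compare CD86 across positive, exposed negative and mock monocytes, remembering that some apparent neighbors may be undetected infections.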